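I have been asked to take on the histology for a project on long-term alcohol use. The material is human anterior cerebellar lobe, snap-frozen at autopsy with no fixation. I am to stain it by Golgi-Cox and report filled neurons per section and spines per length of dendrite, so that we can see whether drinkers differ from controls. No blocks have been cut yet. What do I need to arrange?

I can only count what the stain fills, and in thawed, unfixed human cerebellum that depends heavily on temperature. If I leave the jars on the bench for a month, I should expect about a quarter of the neurons I would get near freezing. The 37 °C incubator would leave me hardly any spines. Either could give me a few handsome dendrites and persuade me that all was well. Perhaps the warm tissue digests itself, or perhaps the deposits form differently, but cold helps in both cases.

So the main thing to arrange is an ice-water bath that stays iced for a month, weekends included. The 4 °C fridge would be easier, but it would cost me around a fifth of the cells.

My procedure will be as follows.

1. I will thaw each block and trim it to slabs 3 mm thick.
2. I will submerge them in 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride. The mixture is toxic, so I need gloves, the hood and a hazardous waste bottle.
3. I will stand the jars in the ice water under a lightproof cover.
4. I will put in fresh solution on days 1, 8, 15, 22 and 28.
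5. I will lift the slabs out on day 30. Day 15 would do for neuron numbers, but I would lose spines and branches, and spines are half my assignment.

What am I giving up? Besides the wait, my longest visible dendrites will be roughly 15% shorter than on the bench. Nobody has asked me for maximum reach, so I can accept that. There are also no earlier warm-stained samples that these must match, and I have no working warm protocol to protect.

I will draw up an ice rota today and put drinkers and controls through the same 30 cold days.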